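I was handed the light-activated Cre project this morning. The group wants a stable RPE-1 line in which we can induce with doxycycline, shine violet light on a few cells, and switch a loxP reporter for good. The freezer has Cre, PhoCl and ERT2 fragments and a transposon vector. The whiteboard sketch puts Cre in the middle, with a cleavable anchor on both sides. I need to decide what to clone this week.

The sketch looks tight, but what frees the enzyme? Both PhoCl copies on the same molecule must come apart. In stable, inducible cells, that layout can go red and never recombine. I can't be sure double cleavage is the reason, since truncating Cre might matter too. I'll check that our fragment includes the first 16 residues.

Simply dropping an anchor would leak heavily, so I'll move it instead. My order will be full-length Cre with a free N-terminus, one PhoCl, ERT2, about seven glycine-serine residues, and ERT2. Now one break does the whole job.

It will still leak somewhat, so I want little protein, briefly. I'll sort on induced green signal, add the reporter afterwards, and try 2, 5 and 10 nM doxycycline for 24 hours. Right after washout, I'll start three 30-second exposures, four hours apart, at 405 nm and 0.5 mW/mm².

This design isn't widely validated, so day-six reporter counts will decide. I'll run every combination of drug and light, subtract untreated background, and pick the best induced light-to-dark ratio with a workable yield.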